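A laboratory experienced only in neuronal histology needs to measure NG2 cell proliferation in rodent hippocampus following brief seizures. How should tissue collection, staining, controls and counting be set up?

I'd label dividing cells with EdU, identify NG2 cells with PDGFRα and Olig2, and report the percentage that are EdU+. PDGFRα tolerates routine processing better than NG2, so it is an easier starting point. Confirm overlap with NG2 in a few sections.

Start with six to eight animals per group. For a single time point, three days after seizures is reasonable, with days one and seven added if possible. Give EdU at 50 mg/kg intraperitoneally two hours before perfusion for a snapshot, or daily for cumulative labeling if the timing is uncertain. Perfuse with PBS and 4% paraformaldehyde, and postfix for only two to four hours, since the long fixation common in neuronal work weakens NG2 staining. Cryoprotect in 30% sucrose and cut 40 µm sections through the hippocampus into six series.

Block floating sections in 5% donkey serum with 0.1 to 0.2% Triton. Incubate with goat anti-PDGFRα and rabbit anti-Olig2 overnight at 4°C, titrating around 1:250 and 1:500, then use cross-adsorbed donkey secondaries and DAPI. EdU click detection avoids the acid treatment needed for BrdU. Ki67 on an adjacent series provides confirmation, or an alternative if injections are impractical.

Use shams with identical handling and drugs, record seizure duration and severity, and stain all groups together. Include sections without primary antibody and from an animal without EdU. The subgranular zone provides a built-in positive control for proliferation.

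Count blind in confocal stacks, sampling every sixth section in mice or twelfth in rats from a random start. Score CA1, CA3 and dentate gyrus separately. Dividing NG2 cells are sparse, so count all of them in those sections and subsample the total population, using the optical fractionator if you need absolute numbers. Treat each animal as one observation. Require an Olig2+ nucleus within a PDGFRα+ cell body, because microglia also divide after seizures and pericytes express NG2. Practice on two spare brains first.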